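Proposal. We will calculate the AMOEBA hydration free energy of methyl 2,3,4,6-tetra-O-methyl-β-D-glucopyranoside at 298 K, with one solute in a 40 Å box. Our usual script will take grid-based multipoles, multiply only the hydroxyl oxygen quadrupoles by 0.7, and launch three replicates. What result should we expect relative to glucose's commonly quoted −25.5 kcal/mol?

Review. I paused over the use of a standard correction on a new class of solute, since a factor fitted to one class can distort another. This one comes from small alcohols. In glucose itself it weakens hydrogen bonding at each hydroxyl and leaves hydration roughly 4 kcal/mol short of that admittedly uncertain figure, which is why dilute glucose should keep full quadrupoles.

The error needs hydroxyl groups to act on, however, and your compound has none. All five are methylated, so the scaling step will leave every parameter untouched.

Expect a hydration free energy substantially less negative than glucose's. Your molecule can accept hydrogen bonds but has lost all its hydroxyl donors, so the weaker hydration has a real chemical basis. Run the script as written and report the mean and spread of the three replicates.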